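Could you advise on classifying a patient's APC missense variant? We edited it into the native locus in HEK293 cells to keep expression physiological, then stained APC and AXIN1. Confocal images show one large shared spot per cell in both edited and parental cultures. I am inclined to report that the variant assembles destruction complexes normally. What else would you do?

Co-stain for E1B-55k before calling the variant normal. This adenoviral protein, resident in HEK293, pulls even endogenous APC, AXIN1, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate, so your shared spot may say little about normal assembly. Its prominence varies among labs, and location proves nothing alone, so check both cultures. Fill the E1B-55k outline in three dimensions and score overlapping objects apart from other foci. Then repeat the variant comparison after E1B-55k knockdown and in a WNT-competent line that never expressed it.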